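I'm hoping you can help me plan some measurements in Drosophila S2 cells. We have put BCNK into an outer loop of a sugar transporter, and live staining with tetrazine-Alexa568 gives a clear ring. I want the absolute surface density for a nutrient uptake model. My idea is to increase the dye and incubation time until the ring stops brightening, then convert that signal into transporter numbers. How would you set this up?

Staining to a plateau and calling it 100% is customary, but on live cells that plateau can be a slow phase with most sites still unreacted. The fast phase lasts only a couple of minutes, and gentle conditions may label around one site in five. Solution rate constants miss this. Warming barely helps, and escalating the dye can damage cells before it fills the sites.

I would build the experiment around a cytoplasmic eGFP fusion instead. Stain chilled cells on ice for 5 minutes at about 1.5 µM, alongside a control lacking BCNK.

Next, incubate spare dye with 500-fold excess BCNK for 30 minutes to unquench it. Run fluorescence correlation spectroscopy on this and soluble eGFP at your imaging settings to get B, the count rate per particle.

Record equatorial photon-counting images of 15-40 cells. Using one membrane mask, find N = mean counts / (pixel dwell time × B). Your labeled fraction is 0.8N(dye)/N(eGFP), and density is N(eGFP)/(0.8πw₀z₀), with w₀ and z₀ the lateral and axial focal radii.

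Labs disagree on these yields, so let that fraction tell you whether S2 cells show the shortfall.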